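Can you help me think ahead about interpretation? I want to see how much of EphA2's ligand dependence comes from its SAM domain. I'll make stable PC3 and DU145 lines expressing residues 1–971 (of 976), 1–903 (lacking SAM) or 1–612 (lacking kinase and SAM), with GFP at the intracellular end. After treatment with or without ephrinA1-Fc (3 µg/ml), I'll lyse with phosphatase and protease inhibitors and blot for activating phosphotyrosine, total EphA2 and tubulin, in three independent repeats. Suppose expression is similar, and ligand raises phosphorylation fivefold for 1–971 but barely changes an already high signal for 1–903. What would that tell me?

Let's first ask whether the tag could produce this pattern. Replacing the last five residues with GFP removes the PDZ-binding tail and could alter regulation somewhat. To explain the result, though, it would have to activate 1–903 selectively. Both constructs carry GFP and lack that tail, and 1–971 still responds fivefold, so tagging has clearly not switched the receptor on generally. An effect of moving GFP nearer the kinase is possible, but less likely than an effect of losing SAM.

Next, PC3 and DU145 have their own EphA2. We can separate it by size, since the two kinase-containing fusions should run roughly 20–30 kDa higher, and quantify phosphotyrosine against total receptor in each fusion band. Endogenous receptor could contribute phosphorylation in trans, but it is present in both lines being compared. The 1–612 construct lacks the activation loop, so it should be negative at that site and cannot tell us about SAM regulation.

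Finally, a saturated blot could flatten the 1–903 response. A lysate dilution settles that, and saturation would not explain away the high basal signal.

With similar expression and linear detection, we would conclude that the SAM-containing region restrains EphA2 phosphorylation without added ligand, and that removing it makes activation largely independent of added ephrinA1. If untreated 1–903 approaches stimulated 1–971, that restraint accounts for most of the ligand dependence in this readout. The small response would most likely reflect little remaining headroom. Whether SAM acts by limiting clustering or by restraining the kinase directly would need a separate measurement.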